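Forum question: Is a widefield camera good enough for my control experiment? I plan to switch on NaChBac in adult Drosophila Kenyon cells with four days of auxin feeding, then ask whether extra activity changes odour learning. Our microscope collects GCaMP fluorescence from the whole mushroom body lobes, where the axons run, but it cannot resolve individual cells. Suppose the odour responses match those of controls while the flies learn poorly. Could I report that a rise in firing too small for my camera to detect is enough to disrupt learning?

Best answer: Count spikes in these cells after the same four days of auxin, before you write anything about firing. At that point NaChBac strongly suppresses current-evoked spiking in Kenyon cells and impairs learning, while odour-evoked calcium in the axons and dendrites looks normal. Your proposed sentence would have the direction backwards.

A sharper picture of the lobes would not help, because GCaMP reports calcium, and calcium can enter without spikes. The likely explanation is that NaChBac's slow plateau depolarisations open calcium channels, with local compensation boosting the influx over several days.

Here is the procedure.

1. Prepare expressing flies and controls lacking the channel. Give both the auxin treatment you will use for behaviour.
2. On day four, make whole-cell recordings from Kenyon cell bodies in vivo.
3. Hold each cell near −60 mV and apply one-second current steps from −40 to +100 pA in 10 pA increments.
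4. Count only fast, narrow spikes. They are small, so check them by eye, and leave out the slow plateaus.
5. Plot spike count against current and compare the groups over the same steps.

Do not substitute a quick imaging pilot at two days. Axonal and dendritic calcium falls along with spiking at that stage, but the agreement does not carry over to day four.

If patching is out of reach, borrow a microscope that resolves the cell bodies. Average their fractional fluorescence change (ΔF/F) over several odours and all cells, including those that do not respond. This signal is reduced after four days of NaChBac, so it is a workable way to look for the deficit. It also reflects synaptic input and non-spiking calcium entry, so a normal or raised value would not demonstrate normal or raised firing.

Drop the claim about a hidden increase, and let the day-four spike counts determine how you describe these flies.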